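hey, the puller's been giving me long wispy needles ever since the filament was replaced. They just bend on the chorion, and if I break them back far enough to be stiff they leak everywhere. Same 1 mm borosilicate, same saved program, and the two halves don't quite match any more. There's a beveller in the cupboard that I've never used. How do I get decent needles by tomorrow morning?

Your new filament is most likely running hotter at the saved setting, and the unequal halves suggest it is also off-centre. Recentre it and reset the heat before trying the beveller, which won't fix a floppy taper.

With the puller off and cool, clamp a capillary in place and check that it passes through the middle of the filament without touching. On a Sutter-style puller, the filament should also sit over the air jet. Straighten it gently, tighten its screws, and check that it is the same shape and width as the old one, since a wider filament gives longer tapers. Pull a pair and, if they still differ, nudge the filament along the glass axis until they match.

Next, run a ramp test with your glass and start with the heat at about the ramp value. If the needles are still wispy, lower the heat in steps of 5 to 10 units, then reduce velocity, changing one thing at a time. If your puller has no ramp test, drop the heat about 5% at a time, and remove some weight if it is a gravity model. Aim for a taper of roughly 4 to 6 mm, using an old good needle as a guide if you have one.

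Open just the very tip with fine forceps, to about 5 to 10 µm, and test it on spare eggs tonight. If it goes in cleanly but still dribbles, lower the balance pressure. Then pull 15 to 20 and store them on modelling clay in a covered dish.

If they are stiff but still won't pierce, wet the beveller's plate, set about 30 degrees, and lower the tip until it just touches for a few seconds. Rinse off the grit and check the flow. If the puller still misbehaves after an hour, take your glass to a neighbouring lab's puller, as one short session will cover tomorrow.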